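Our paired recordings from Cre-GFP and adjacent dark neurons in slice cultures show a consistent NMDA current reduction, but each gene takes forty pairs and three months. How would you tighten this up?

I would first check whether you need forty pairs. Calculate the log Cre/control ratio for each existing pair and use its spread to plan the next gene. With a standard deviation of 0.6 in natural log units, 80% power at a two-sided 5% level takes about 25 pairs for a 30% reduction, but only 8 to 10 for a halving. Allow extra for clustering by animal.

- Reduce variance by fixing the interval after Cre delivery, stimulator position and cell spacing. Record both cells simultaneously, average 30 to 50 sweeps, and require similar series resistances below about 20 megohms.
- Confirm that dark cells are unrecombined, since undetectable Cre-GFP can delete the gene and shrink your effect. With viral delivery, add a Cre-dependent reporter and lower the dose if needed.
- Get both currents from each pair, measuring AMPA at -70 mV and NMDA at +40 mV about 100 ms after stimulation.
- Stagger cultures weekly and overlap genes, so protein turnover doesn't leave the rig idle.

For many genes, screen with 10 to 12 pairs across three animals and confirm promising ones independently, accepting that you will miss small effects. If breeding is the bottleneck, CRISPR in wild-type slices will save more time. Run Cre-GFP in wild-type slices once too, particularly if every gene gives the same reduction.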